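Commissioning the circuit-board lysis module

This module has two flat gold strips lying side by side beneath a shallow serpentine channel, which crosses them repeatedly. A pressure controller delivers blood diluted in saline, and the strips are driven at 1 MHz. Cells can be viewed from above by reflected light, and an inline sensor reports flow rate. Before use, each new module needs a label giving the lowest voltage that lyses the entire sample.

1. Keep the pressure on during every exposure. In still saline, negative dielectrophoresis steers cells onto the strips' weak-field centres, so a stationary test can read too high or show no lysis. Flow forces them over the edges.
2. Begin at 1–2 mm/s, calculated as measured flow rate divided by channel cross-section. Pressure alone does not tell you the speed.
3. Run unpowered for at least 10 seconds and confirm that cells exit, since a blockage could mimic success.
4. Apply the highest permitted voltage and wait several transit times (length/speed), because cells beside the walls travel slowly.
5. Compare both ends. Cells must enter without leaving or building up inside, as trapping also empties the outlet.
6. Cut the power and watch cells return, which ties the clearing to the drive.
7. Cool, reduce by 1 V, and repeat until survivors emerge. Discard runs with outlets nearing 50 °C, because heat also ruptures cells.
8. Label the module with a threshold for each speed, since faster flow demands more voltage. Verify by effluent counts, because experience across designs is limited and deeper channels may leave survivors.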